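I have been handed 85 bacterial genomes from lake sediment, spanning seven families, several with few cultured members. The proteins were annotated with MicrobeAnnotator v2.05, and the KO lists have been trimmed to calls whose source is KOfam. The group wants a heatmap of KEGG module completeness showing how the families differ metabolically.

The KOfam label does not make these calls safe. Some profiles have no bit score threshold, and this version accepts any match to them, however poor. Plotting now would credit families with pathways they lack.

My main job is therefore to find every KO without a numeric threshold in our release's ko_list and delete it from all genomes. If I need one, I will score its profile against its own training sequences and restore only hits reaching the lowest score. Otherwise, dependent modules get labeled unassessed.

Other hits stay if they meet their thresholds. That will shortchange the obscure families, so I also need unfiltered search output. For each unannotated protein, I will collect hits with e-values at most 1e-5 and scores at least half the threshold, assigning a KO only if they all agree.

Then I can calculate completeness from each protein's accepted hit with the lowest e-value and compare heatmaps at each stage. The rescue has only computational support, so decisive calls need alignment, domain and gene neighborhood checks.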